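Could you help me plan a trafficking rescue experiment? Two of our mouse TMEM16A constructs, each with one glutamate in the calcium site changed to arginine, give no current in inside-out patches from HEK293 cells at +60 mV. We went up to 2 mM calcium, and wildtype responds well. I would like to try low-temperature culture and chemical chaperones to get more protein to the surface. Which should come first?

The usual first move would be to try 10 mM calcium or strontium, then start rescue if the patches stay silent. But charge reversals can eliminate both responses in channels already at the surface, so you might spend weeks treating a trafficking defect that does not exist.

Test with the activator these mutations disturb least. Cadmium looks unpromising on wildtype, where it is some three orders of magnitude weaker than calcium, but that ranking does not hold in mutants. It can open those that neither calcium nor strontium can, including arginine substitutions with no added cysteine.

1. Make chelator-free 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2.
2. Apply it after calcium on several fresh patches per construct.
3. Require reversal on washout and no response from untransfected cells.

If current appears, working channels already reach the membrane, and calcium activation is the defect to pursue first. Don't convert its amplitude into surface abundance, because it may be submaximal. If none appears, the question remains open, so measure surface protein before attempting rescue.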